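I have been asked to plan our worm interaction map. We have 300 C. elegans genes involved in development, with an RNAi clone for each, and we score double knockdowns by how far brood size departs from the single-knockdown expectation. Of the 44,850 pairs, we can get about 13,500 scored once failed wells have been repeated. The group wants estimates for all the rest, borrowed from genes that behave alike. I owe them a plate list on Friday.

Each score comes from knocking down two genes together, so a gene's profile contains only the partners I choose for it. Comparing two genes requires partners chosen for both. If I scatter a fraction f of pairs among N genes, that happens about Nf² times. At my 30% coverage, each gene would have 90 scores, yet two genes would share just 27. That probably makes neighbor rankings noisy. Testing one panel against everything would give me more overlap for the same effort.

First, I confirm the regime. Scattering is preferred from 60% coverage upward and a panel from 50% downward, with no clear answer between. I am well into the panel range.

Second, I reserve 500 scores and find the largest m with m(300 − m) + m(m − 1)/2 at most 13,000. That is 47 genes, costing 12,972 pairs.

Third, I draw those 47 randomly and combine each with every other gene, panel members included. The reserve goes to random pairs among the other 253.

Fourth, I rank neighbors by Euclidean distance over shared partners, adjusted for their number.

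Fifth, for each pair A–B, I collect A's scores with the five nearest neighbors of B measured against A, and the five converse scores. I add 25 scores between their neighbors, moving down both rankings past gaps. I fit a linear regression on these 35 features, which should beat plain averaging.

Finally, I correlate predictions with the reserved scores, which must never enter the distances, features or fit. Cross-validating only panel pairs could mislead me about the empty block.

I expect limited accuracy, especially for positive interactions and genes unlike anything in the panel. Network and genomic features may help at this sparsity. Support for panels is mixed and may not carry over to worms, so before Friday I'll look for a comparable dense map and mask it repeatedly under both designs at 30% coverage.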